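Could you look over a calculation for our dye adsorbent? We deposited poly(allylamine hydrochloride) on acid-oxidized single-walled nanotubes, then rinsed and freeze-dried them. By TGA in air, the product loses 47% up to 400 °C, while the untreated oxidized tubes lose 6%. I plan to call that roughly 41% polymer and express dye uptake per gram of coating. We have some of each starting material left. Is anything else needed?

Get nitrogen measurements before using that figure. A polyamine may make the tubes burn early, inflating the apparent coating perhaps two- or threefold, and your uncoated control cannot reveal this.

Send thoroughly washed, dried adsorbent, the oxidized tubes and the same hydrochloride polymer for replicate CHN analysis. With nitrogen in mass percent, polymer wt% = 100 × (N_adsorbent − N_tubes)/(N_polymer − N_tubes). This assumes the bound polymer keeps its composition, including its chloride. Normalize uptake to that value.

The evidence comes from other coatings and is indirect, so compare both estimates. A much higher TGA figure suggests your tubes burned too.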